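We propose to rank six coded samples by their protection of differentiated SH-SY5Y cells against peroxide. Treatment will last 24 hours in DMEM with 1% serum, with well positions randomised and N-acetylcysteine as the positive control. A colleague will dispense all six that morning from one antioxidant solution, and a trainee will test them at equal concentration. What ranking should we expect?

Edge evaporation is the usual objection, but randomised positions keep it from consistently favouring any sample. Ranking under a single condition also gives me pause, since it penalises entrants that need something else, much as an inhibitor can fail to bind an enzyme crystal at a pH where the substrate binds. In this assay, DMEM can mask protection that Neurobasal-A with antioxidant-free B27 reveals, while N-acetylcysteine succeeds in both.

To distort a ranking, though, the medium needs samples with different requirements. Yours come from one solution, so whatever it does to one, it does to all. Expect a tie within experimental scatter, and run the comparison in DMEM as written.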